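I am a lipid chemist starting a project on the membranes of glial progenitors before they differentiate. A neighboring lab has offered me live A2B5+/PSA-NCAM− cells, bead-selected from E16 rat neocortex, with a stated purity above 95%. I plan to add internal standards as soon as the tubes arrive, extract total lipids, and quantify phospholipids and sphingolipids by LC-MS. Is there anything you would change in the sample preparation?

The biggest change concerns which cells you extract. That purity figure describes two surface markers, and young cortical neurons meet the same criteria. Even at E15, the most favorable age, expect over three quarters of the fraction to be neurons. Their membranes would contribute heavily to your spectra, and more rounds of beads would bring them along again.

Ask your neighbors for E15 tissue if possible, and for a βIII-tubulin stain to measure the neuronal share at whichever age they supply. Then have them grow the selected cells for about one week at 37°C on a fibronectin/laminin coating. The medium is serum-free DMEM/F12 with N2-type supplements, plus 10 ng/mL bFGF. They should passage twice and discard anything unattached. Progenitors persist, while neurons die or wash away.

Validation of this procedure is scant, so request a matching well and confirm that the neuronal stain has gone before rinsing and extracting. Fix the harvest day and passage number across batches.

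Your results will describe culture-expanded progenitors. Medium influences lipid composition, so differences from fresh cells cannot be credited solely to losing the neurons.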